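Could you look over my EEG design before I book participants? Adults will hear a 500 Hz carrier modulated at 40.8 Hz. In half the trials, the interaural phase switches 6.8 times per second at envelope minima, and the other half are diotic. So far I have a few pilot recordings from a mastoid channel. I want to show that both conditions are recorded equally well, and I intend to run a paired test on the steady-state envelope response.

The most useful change is to modulate at 81.6 Hz while keeping your switch rate.

The brain's response to switching is not sinusoidal, and its sixth harmonic sits exactly at 40.8 Hz, however long your epochs are. You might anticipate a drop there, since a lone phase change can briefly suppress the envelope response. With your settings, expect a modest rise instead, which your test could flag even with equally clean recordings. By 81.6 Hz, the twelfth harmonic, the series has largely died away.

1. Interleave the conditions, and give diotic trials equally large phase jumps that are identical in both ears.
2. Cut five-second epochs, each holding 34 switches, and average complex spectra before taking magnitudes.
3. Inspect the harmonic series in both conditions, particularly 74.8 and 88.4 Hz.
4. If dichotic peaks there are about as large as the between-condition difference at 81.6 Hz, take envelope amplitude from diotic trials and assess quality using nonharmonic noise and rejection rates.

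Overlap has not been directly shown to cause the rise, and the evidence comes mostly from older listeners, so keep those last checks.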